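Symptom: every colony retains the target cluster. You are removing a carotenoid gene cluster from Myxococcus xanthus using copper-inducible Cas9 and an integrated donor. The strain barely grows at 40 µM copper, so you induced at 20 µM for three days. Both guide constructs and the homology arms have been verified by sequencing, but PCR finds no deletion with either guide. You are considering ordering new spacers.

Cas9 may have been limiting. The 40 µM limit applies to continuous growth, and cells can recover from a few hours at much more.

Keep your guides for another attempt. Grow for about 48 hours at 30 °C with selection and no added copper. Wash, then induce for four hours at 200 µM, dropping selection for any marker that repair removes. Wild type tolerates about 500 µM. Plate in soft agar without inducer and screen about 300 colonies after five to seven days. Rescue is not well established, so run your original induction alongside.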